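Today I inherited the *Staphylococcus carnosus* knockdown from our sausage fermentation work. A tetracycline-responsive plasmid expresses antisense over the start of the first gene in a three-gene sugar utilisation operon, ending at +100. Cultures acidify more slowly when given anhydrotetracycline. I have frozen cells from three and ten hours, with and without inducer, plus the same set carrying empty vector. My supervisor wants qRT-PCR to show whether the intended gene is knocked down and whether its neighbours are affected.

The answer depends most on where I put the main amplicon. Inside the antisense region, I'd be measuring our own construct too. Entirely downstream, I could be measuring RNA that survives a cut at the paired site, and miss even a nearly complete knockdown.

1. I'll design the main pair across the boundary, forward within +10 to +30 and reverse within +160 to +200, numbered from the start codon. The construct lacks the second site, so it cannot amplify exponentially.
2. To map the reach of any loss, I'll add a product at about +250 to +370 and one in each neighbour.
3. To confirm induction, I'll pair a primer in the transcribed vector sequence with one in the insert.
4. I'll treat the RNA with DNase and make one random-primed cDNA per sample for all assays.
5. I'll process both harvests, since antisense levels and silencing can fade.
6. For each amplicon, ΔCt is its Ct minus the reference gene's, and ΔΔCt is induced ΔCt minus uninduced ΔCt. I'll tabulate the fraction remaining, 2^(−ΔΔCt), without averaging across positions.

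I need three controls for the main pair. Plasmid free of chromosomal DNA should give essentially nothing. Inducer should leave the empty-vector signal alone. Finally, equal amounts of induced and uninduced RNA, combined before reverse transcription, should give the mean of their separate signals on a linear scale. A shortfall would suggest that antisense is hindering the reactions and inflating the knockdown.

If the boundary product alone declines, I'll call the RNA effect local. If the neighbours decline too, they may share responsibility for the slow acidification. If everything holds steady despite antisense expression, I'll assay enzyme activity in case translation is blocked.

The case for this design is narrow, cleavage is only inferred, and other labs' experience varies. My side-by-side amplicons will have to show whether this operon behaves that way.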